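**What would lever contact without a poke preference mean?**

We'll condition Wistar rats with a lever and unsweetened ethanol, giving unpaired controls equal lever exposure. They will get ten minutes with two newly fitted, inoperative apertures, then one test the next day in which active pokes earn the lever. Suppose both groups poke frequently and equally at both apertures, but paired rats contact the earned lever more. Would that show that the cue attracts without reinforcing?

**Best answer**

Many readers would ask whether the lever is simply more familiar to one group, but equal exposure rules that out. The harder problem is that you are comparing a well-practised behavior with one that has had a single session to develop. An established response can appear immediately while a new one lags, making a difference in timing look like a dissociation. Your rats have had all of conditioning to learn to approach the lever, and only this test to learn to earn it. The contacts would support attraction, while leaving reinforcement undecided.

For ethanol cues, lever interactions can separate the groups from the first test even though poke preference appears only in some later ones, perhaps solely in sign-trackers, the rats that engage the lever in training. Your ten minutes of habituation doesn't exclude this. Nor would high, equal counts prove that exploration hid a preference, since gradual instrumental learning could also explain a delay. The evidence is from one laboratory, and others commonly see food cues work in one session with no habituation described, so verify the timing yourself.

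Schedule about four daily tests without ethanol, recording both apertures and lever contacts throughout. Subtract the unpaired rats' active-minus-inactive difference from the paired rats', and model group, aperture and session together. Specify corrected comparisons beforehand, including sign-trackers against other paired rats, and inspect the whole series before saying that the cue fails to reinforce.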